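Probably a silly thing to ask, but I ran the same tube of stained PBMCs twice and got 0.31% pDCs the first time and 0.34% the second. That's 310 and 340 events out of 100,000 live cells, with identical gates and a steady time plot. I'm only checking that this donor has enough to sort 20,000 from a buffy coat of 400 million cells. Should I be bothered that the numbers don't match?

No, those numbers agree. Counting about 325 events carries a random error of roughly 18, its square root, and the difference between two such counts has a standard deviation of about 25. A gap of 30 is entirely ordinary.

At about 0.32%, 400 million live PBMCs contain roughly 1.3 million pDCs, over sixty times what you need. Even allowing for only 25% recovery through staining and sorting, 25 million PBMCs would give you 20,000, so stain 40 to 50 million for a comfortable margin and go ahead with this donor.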